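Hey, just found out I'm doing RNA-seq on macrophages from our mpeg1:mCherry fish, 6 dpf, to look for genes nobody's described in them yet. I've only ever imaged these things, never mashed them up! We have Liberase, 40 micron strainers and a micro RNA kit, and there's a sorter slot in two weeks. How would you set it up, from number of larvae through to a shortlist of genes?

I'd aim for four replicates from separate clutches, each with 100 to 150 larvae and 5,000 to 10,000 sorted cells. Set crosses up seven days before the slot, and practise on spare larvae this week.

Anaesthetise, chop finely and digest in 1 ml of Liberase, starting around 0.1 mg/ml in HBSS with calcium, at 30 to 32 degrees for 20 to 40 minutes. Pipette every five minutes until mostly dispersed. Add cold PBS with serum and EDTA, strain, spin at 300 g for five minutes, and resuspend cold with DAPI.

Bring non-transgenic siblings to set the gate, because pigment and gut autofluoresce. Ask for a 561 nm laser and 100 micron nozzle, and sort live single cells straight into lysis buffer, with equal numbers of negatives for comparison. Check a few positives under your microscope. Stray pancreatic cells can pass both gate and microscope, and their abundant, tissue-exclusive transcripts can outrank real markers. Extract with DNase and check trypsin and elastase by qPCR. If they're enriched, consider re-sorting from larvae with the viscera removed. Then order low-input libraries at about 25 million reads each.

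Using DESeq2 with clutch in the model, keep genes at least fourfold enriched with adjusted p below 0.05. Confirm that mfap4 and csf1ra are up, and search at least as far down as they rank. Check candidates against Daniocell, setting aside blocks of digestive genes as suspected co-sorting. Watch for metaphocyte genes too, since mpeg1 reporters can also label these non-macrophage skin cells. Flag dissociation stress genes, remove anything already described in macrophages in ZFIN or PubMed, then validate your best ten by HCR in situ in intact larvae.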